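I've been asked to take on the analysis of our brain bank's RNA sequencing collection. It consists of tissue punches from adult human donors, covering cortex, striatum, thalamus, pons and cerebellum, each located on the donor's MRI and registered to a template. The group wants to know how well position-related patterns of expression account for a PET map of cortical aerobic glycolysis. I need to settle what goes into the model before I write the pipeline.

My instinct is to keep just the cortical punches, since the PET target is cortical. But I'll be using partial least squares (PLS), and its gene weights shift with the samples I supply, so that filter would change the cortical gradients themselves. In the adult human Allen microarray atlas, gradients fitted across the whole brain explain cortical glycolysis better than gradients fitted within cortex.

Ours is a different collection on a different platform, and that advantage isn't established for it. I need to try both.

I'll prepare one run with every punch and another with cortical punches only, holding the normalization and gene list identical. In each, expression predicts the three template coordinates through three PLS components. For the first run, I'll score all the punches before taking out the cortical subset. Then I'll interpolate both sets of scores onto the surface, average them and the PET values in the same parcels, and regress glycolysis on each trio of gradients.

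I'll report both R² values and carry forward the version that accounts for more of the glycolysis map.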